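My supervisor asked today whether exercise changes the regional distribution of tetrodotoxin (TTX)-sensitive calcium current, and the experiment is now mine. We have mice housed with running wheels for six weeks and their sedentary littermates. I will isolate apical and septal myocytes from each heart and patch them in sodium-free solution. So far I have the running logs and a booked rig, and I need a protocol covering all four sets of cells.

The natural first move is to thaw our caesium internal, record with and without TTX, and call the difference calcium current. But caesium flows out through cardiac sodium channels, as potassium would. TTX blocks that flow too, so it stays in the difference and opposes the calcium signal. At the mouse apex it can cover that signal completely. I could miss the apical current, or mistake altered caesium efflux for an exercise effect on calcium entry.

So the internal cation has to be impermeant, and I will use N-methyl-D-glucamine (NMDG⁺). The recipe is 150 mM NMDG with 5 mM EGTA and 4 mM Mg-ATP, brought to pH 7.3 using almost one mole of HCl per mole of base. If I go too far, Tris base brings it back. I must read every reagent label for caesium, potassium and sodium.

Outside, all four sets get 150 mM NMDG, 10 mM HEPES, 10 mM glucose, 2 mM CaCl₂ and 1 mM MgCl₂, adjusted to pH 7.4 with HCl. Using the osmometer, I will make the shared internal slightly more dilute than this bath.

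Each dialysed cell will sit at −100 mV between test pulses, spaced 5 mV apart from −90 to −25 mV to keep L-type contamination small. Then I add at least 10 µM TTX, rerun the pulses, subtract these traces from the controls and normalise to capacitance. The comparison will use entire current–voltage curves.

Averages can hide opposing currents, so single cells get inspected first. If a difference current runs outward or reverses at a negative voltage, I will allow more exchange time and look for drift. The real current should withstand 100 µM Ni²⁺ and 1 µM verapamil but be lost on holding at −50 mV. Experience with this solution is limited to small mouse samples at room temperature, so I will run these controls in runners and sedentary animals alike.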